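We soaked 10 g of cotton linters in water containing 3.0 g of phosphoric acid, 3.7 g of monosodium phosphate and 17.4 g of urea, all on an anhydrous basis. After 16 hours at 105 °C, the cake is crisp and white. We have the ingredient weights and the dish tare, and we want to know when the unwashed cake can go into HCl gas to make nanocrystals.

Oven mass falls in stages: water leaves first, urea decomposes until roughly 36 hours, and its labile products follow until roughly 55. A dry, white cake can therefore retain residues, which apparently cause almost instant, irreversible blackening in room-temperature HCl gas.

Since the urea eventually leaves mostly as gases, subtract it to predict the endpoint: 34.1 − 17.4 = 16.7 g, plus a little retained ammonia. Continue ventilated heating at 105 °C, weighing periodically, until the mass nearly levels off around there, usually after two to three days. Then test a pinch in HCl, and cure longer if it blackens.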